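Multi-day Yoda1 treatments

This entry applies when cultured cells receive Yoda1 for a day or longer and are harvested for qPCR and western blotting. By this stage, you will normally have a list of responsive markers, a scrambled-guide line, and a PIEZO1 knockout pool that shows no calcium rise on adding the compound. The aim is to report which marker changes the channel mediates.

Your knockout check lasted minutes, but treatment lasts days. Slow effects often disappear in knockouts, yet proteins can still respond when early transcripts are blunted. Labs' findings vary, so check yours.

1. Run both lines with time-matched vehicle at least three times independently, because baselines drift.
2. Calculate log(treated/vehicle in knockout) / log(treated/vehicle in control), with uncertainty, per endpoint, because dependence can differ. Zero means fully dependent and one means independent.
3. Test residual responses in validated null clones before calling them off-target, because pools can retain working channels.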